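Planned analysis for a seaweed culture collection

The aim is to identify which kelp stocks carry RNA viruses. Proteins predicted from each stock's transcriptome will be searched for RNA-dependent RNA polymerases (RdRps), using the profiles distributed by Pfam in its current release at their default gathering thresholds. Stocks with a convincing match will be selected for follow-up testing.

We will test the search before assigning any stock. Profiles built from HH-suite's Pfam 35.0 alignments of PF05919 and PF00680 return mostly reverse transcriptase (RT)-like proteins in large database searches at a HMMER domain score of 25. Whether that carries over to Pfam's own profiles and thresholds is unknown.

Our controls will be independently verified proteins absent from the source alignments: RdRps, unrelated proteins and varied RTs, including those of retrotransposons. They can reveal RT matches but will not explain them.

If RdRps fail or unrelated proteins pass, we will repair the search and repeat the test. If only RdRps pass, we will keep the profiles unchanged. If RTs also pass but their scores separate cleanly, we will raise the threshold. If the scores overlap, we will score hits against separate RdRp and RT profiles, retain those favouring RdRp, and confirm that the known RdRps survive.

In every case, we will select a stock only if its candidate has neither a strong BLAST match to RT nor an RT-like PalmScan core.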